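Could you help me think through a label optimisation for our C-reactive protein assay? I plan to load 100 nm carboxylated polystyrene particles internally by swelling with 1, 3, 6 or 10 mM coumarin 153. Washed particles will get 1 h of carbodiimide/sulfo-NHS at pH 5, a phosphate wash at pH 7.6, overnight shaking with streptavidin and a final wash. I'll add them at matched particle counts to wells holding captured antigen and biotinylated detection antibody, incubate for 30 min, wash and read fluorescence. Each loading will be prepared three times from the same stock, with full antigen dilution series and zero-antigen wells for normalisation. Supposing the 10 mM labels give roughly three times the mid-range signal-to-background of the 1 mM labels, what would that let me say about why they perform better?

Following the dye, some stays in the swelling liquor, some leaves during washes and overnight shaking, and what remains may partly self-quench. Tenfold more dye in the bath therefore needn't give tenfold brightness. Still, hydrophobic coumarin 153 favours glassy polystyrene over buffer, so these losses are unlikely to erase the difference between loadings.

At coupling, could extra dye change how much streptavidin attaches? It would have to roughly triple particle capture to explain your result alone. The dye is neutral, mostly buried and has no group that competes in the coupling, while the carboxyl groups come from one stock. With the same swelling solvent throughout, so large a change is unlikely.

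In the wells, particles bind specifically, stick nonspecifically or wash away. Brightness raises the signal from both retained populations equally, so it would cancel from your ratio if stuck particles dominated the blank. It helps when plate, buffer and reader background matter, as is plausible with blue excitation. Your raw zero-antigen readings should then rise much less than your mid-range readings.

You could reasonably say that the 10 mM labels most likely perform better because each bound particle is brighter against a largely fixed background. Reading the finished suspensions at matched counts would quantify that brightness gain, which may exceed threefold.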